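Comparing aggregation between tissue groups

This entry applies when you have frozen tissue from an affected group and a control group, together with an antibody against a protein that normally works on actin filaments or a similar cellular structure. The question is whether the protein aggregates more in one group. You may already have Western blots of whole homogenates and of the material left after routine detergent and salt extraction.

Routine pellets retain actin even after high salt and 0.2% sarkosyl, probably with its partners attached. Loss of this functional pool can outweigh a gain in scarce aggregates, so judge aggregation from a harsher fraction.

1. Establish the washes below on pilot tissue. Actin, or the relevant partner, must become undetectable while a known aggregate remains. Strengthen them if the partner persists and ease them if the aggregate goes. This matters most, because mild preparations also pass an aggregate control.
2. Work at 0–4 °C in 50 mM HEPES, pH 7.5, always keeping the pellet. Lyse a 10% homogenate in 0.5% Triton X-100 and spin at 20,000 × g for 20 minutes. Resuspend and repeat to clear soluble protein.
3. Wash twice in 1.6 M sucrose with 0.5% Triton to remove light material. These and all subsequent spins take 45 minutes at 130,000 × g.
4. Incubate for 16 hours in 1 M NaCl with 40 units/mL DNase I, 20 mM magnesium chloride and 30 mM calcium chloride, to release DNA and salt-sensitive material. Spin, then wash without DNase.
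5. Wash twice in 0.5% sarkosyl to strip remaining extractable protein. Dissolve the pellet in 8 M urea with 1% SDS.
6. Blot every sample's homogenate, mild pellet and stringent pellet, to separate abundance from distribution. If stringent bands are too faint to quantify, score their presence blind and compare proportions.
7. Test whether positive samples have weaker mild-pellet signals, ideally within each group too. With unchanged totals, this fits a shift into aggregates without proving it.

With mild pellets alone, report a decrease as possible loss of cytoskeleton-bound protein, with aggregation unresolved and possibly increased. Evidence for the reversal is narrow, and actin binding is its inferred cause. Raising sarkosyl alone may not suffice. Harsh washing also loses some real aggregates, so targets lacking a normal insoluble pool may suit milder treatment.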